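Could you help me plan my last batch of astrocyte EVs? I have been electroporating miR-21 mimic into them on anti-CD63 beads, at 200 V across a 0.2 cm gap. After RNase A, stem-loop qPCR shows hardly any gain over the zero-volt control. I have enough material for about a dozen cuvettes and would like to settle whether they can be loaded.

Spend them on 0, 200 and 600 V, each with and without a poly(A) block, in duplicate. The block matters most, because bead-bound mimic partly withstands RNase and can swamp real loading. The 600 V setting (3 kV/cm) may then reveal better uptake.

1. Incubate washed EV-beads in half the electroporation buffer with 25 µg/mL poly(A) for 5 minutes at room temperature.
2. Complete the volume, then add mimic to 10 ng/µL.
3. Rule out arcing with buffer, pulse briefly, and transfer into 5 mM EDTA on ice for 45 minutes.
4. Rinse once with 200 µg/mL RNase A in Tris-EDTA, then rotate in fresh solution for 20 minutes at room temperature.
5. Within each blocking condition, divide the mimic's efficiency-corrected pulsed-to-unpulsed ratio by that of U6.

These amounts may need adjusting for astrocyte EVs. Look for a weaker zero-volt signal after blocking and enrichment that increases with voltage. Save some sample for detergent plus nuclease, since aggregates can imitate encapsulation.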